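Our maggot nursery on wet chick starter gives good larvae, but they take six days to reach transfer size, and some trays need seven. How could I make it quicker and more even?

Assuming these are black soldier fly larvae, six days is fairly normal, but five is often achievable. Try warmth first. Measure inside the feed in fast and slow trays, and aim for 30 to 32°C, using prewarmed feed. Ease off the heat as the larvae start producing their own.

For evenness, stock each tray with the same weight of hatchlings collected within 12 hours, since eggs left over the feed can hatch a day or more apart. Grind the starter, keep it near 70% moisture, and cover it loosely for the first two days to prevent crusting.

If slow trays share a shelf, rotate them daily. If they are warm and moist but still lag, try a third fewer hatchlings in a few trays, as they may be running short of food.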